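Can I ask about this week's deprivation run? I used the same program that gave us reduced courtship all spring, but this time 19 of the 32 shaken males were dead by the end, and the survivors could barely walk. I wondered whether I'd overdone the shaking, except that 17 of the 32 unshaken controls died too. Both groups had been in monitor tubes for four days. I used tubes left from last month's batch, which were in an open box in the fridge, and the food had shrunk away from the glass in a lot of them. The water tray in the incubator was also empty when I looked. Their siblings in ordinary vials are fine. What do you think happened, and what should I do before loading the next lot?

They almost certainly dried out, and probably went hungry too. Food that has shrunk from the glass has lost much of its water, and an incubator with an empty tray would have finished the job over four days. Deaths were nearly the same with and without shaking (59% and 53%), so the program isn't the culprit, and the healthy siblings argue against a sick stock. Discard this run, including the survivors, since their courtship would reflect dehydration.

Throw out the remaining old tubes and make fresh ones with your usual food, or 5% sucrose in 2% agar if that's what you used in spring. Give each about 2 cm of food, let condensation clear, and seal the food end well with wax or a tight cap. Use them within a week or so, storing them in the fridge in a closed box with a damp paper towel. Bring them to room temperature before loading, and reject any with gaps or cracks.

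Refill the tray and put a logging thermometer and hygrometer beside the monitors, aiming for 25°C, or your usual temperature, and about 60% humidity. Let it settle overnight, and keep the tubes out of the fan's direct draught. Topping up the tray on loading day, with a fixed weekly check as well, should stop it catching you again.

If you still have the activity records, look at when the flies died. Deaths building up over the later days, often after a burst of hyperactivity, would fit drying and starvation, whereas a sudden collapse across all channels would suggest the incubator overheated.

With fresh tubes and steady humidity, I'd go straight to the next run with the program unchanged. Check the food and flies daily, and expect no more than one or two deaths per 32. If more die before shaking begins, hold off and put some fresh tubes in a second incubator, which will tell you whether to blame the food or the cabinet.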